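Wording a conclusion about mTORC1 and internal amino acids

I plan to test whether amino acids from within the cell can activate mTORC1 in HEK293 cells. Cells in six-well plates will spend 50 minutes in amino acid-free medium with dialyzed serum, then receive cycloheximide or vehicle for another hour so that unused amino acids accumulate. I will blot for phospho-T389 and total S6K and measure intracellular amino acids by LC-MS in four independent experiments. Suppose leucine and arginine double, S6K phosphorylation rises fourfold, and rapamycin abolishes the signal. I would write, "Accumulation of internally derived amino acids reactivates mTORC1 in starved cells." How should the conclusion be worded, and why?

The proposed sentence joins two observations, higher amino acid levels and higher S6K phosphorylation, with a causal claim. It holds only if cycloheximide has no other credible route to the same blot.

Several rivals can be set aside. Total S6K controls for a change in protein abundance, and rapamycin sensitivity supports mTORC1 dependence of the T389 signal. Amino acid-free medium with dialyzed serum makes free extracellular amino acids an unlikely source. Uptake and digestion of serum protein could contribute, so "intracellular" is more exact than "internally derived." Spontaneous reactivation through autophagy during prolonged starvation is covered by the time-matched vehicle.

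The remaining rival follows directly from blocking translation. Cycloheximide spares amino acids, but it also stops replacement of short-lived proteins, including the mTORC1 inhibitor REDD1, which can decay substantially within an hour. Losing that restraint could raise activity through the TSC and Rheb pathway, with serum supplying growth factor input and existing amino acids being merely permissive. Leucine and arginine would still double, phosphorylation would still rise, and rapamycin would still abolish it, because rapamycin acts downstream of both routes. Four experiments establish reproducibility without separating them.

Nor does the size of the change settle the matter. Doubling a depleted whole-cell pool may or may not bring concentrations into the range that the sensors detect. Attributing causation would require showing that the response disappears when accumulation is prevented while translation remains blocked, and this design contains no such comparison.

The conclusion should read, "In amino acid-starved HEK293 cells, cycloheximide doubled intracellular leucine and arginine and increased rapamycin-sensitive S6K phosphorylation fourfold, consistent with mTORC1 reactivation by accumulated amino acids, although other effects of translation arrest, including loss of short-lived inhibitors, were not excluded." Increased mTORC1 signaling is well supported, while amino acid accumulation as its cause remains plausible but unproven.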